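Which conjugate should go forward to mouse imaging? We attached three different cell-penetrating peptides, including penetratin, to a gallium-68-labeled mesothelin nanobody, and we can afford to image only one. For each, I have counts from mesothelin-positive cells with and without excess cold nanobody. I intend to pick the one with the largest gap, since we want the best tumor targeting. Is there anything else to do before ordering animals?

That ranking could reward stickiness. Cold nanobody, even without a peptide, can displace some conjugate from cells lacking the target, so your gap is not a guaranteed minimum for mesothelin binding.

First assay each candidate on positive cells and matched knockouts, both with and without cold nanobody. Rank by the positive-cell gap minus the knockout gap. Each peptide needs its own deduction, so the winner could change.

The evidence is sparse and this correction remains unproven. Trust it more when both lines end up with similar counts after blocking.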